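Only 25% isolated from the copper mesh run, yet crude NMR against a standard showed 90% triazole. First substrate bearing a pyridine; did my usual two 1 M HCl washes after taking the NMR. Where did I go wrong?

Your product is almost certainly in the HCl washes, so don't throw them out. The acid protonates the pyridine and takes it into water as the hydrochloride, whereas your usual triazoles are too weakly basic to be extracted. The NMR says the reaction itself was fine.

If you still have the washes:

- Combine them, cool in ice and add some disodium EDTA, a few equivalents relative to any likely dissolved copper. Otherwise the product can bind the metal again as you neutralise.
- Bring them to pH 9 to 10 with aqueous ammonia, checking with paper. Use bicarbonate to about pH 8 if you have base-sensitive groups, allowing for the foaming.
- If a solid appears, filter it off and wash with water. Extract the liquid three times with ethyl acetate, then dry and concentrate.
- If TLC shows product remaining in the water, saturate with NaCl and extract with 3:1 chloroform and isopropanol.

For a quick check beforehand, basify half a millilitre, shake it with a little ethyl acetate and spot that against your isolated product.

If the washes hold little, the next suspect is a copper complex, particularly if you made a 2-pyridyl triazole, which chelates well. Stir the mesh, filter cake and any coloured solid from the interface with ethyl acetate and ammoniacal EDTA for half an hour, then check the organic layer. If you ran a column, flush it with 10% methanol in dichloromethane containing 1% aqueous ammonia, since pyridines can cling to silica.

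Should the washes already be in the waste, repeat the milling unchanged and replace the acid with 0.1 M EDTA at pH 8 to 9. Wash until no more blue comes out, then once more, and finish with brine. Use that workup for any substrate with a basic nitrogen, and keep every layer until you have weighed the product.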